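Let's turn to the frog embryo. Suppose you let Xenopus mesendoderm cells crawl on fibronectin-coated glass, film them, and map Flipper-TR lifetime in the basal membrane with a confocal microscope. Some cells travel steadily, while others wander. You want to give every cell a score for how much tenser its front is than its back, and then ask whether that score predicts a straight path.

You might draw a thin strip at the front and compare it with the cell body. But put that strip on a retracting edge and it reads high there too. The outer micrometre or two seems to include membrane that isn't stuck to the glass, and such membrane reads about a quarter of a nanosecond higher. The signal from protrusion is only about a fifth of a nanosecond, spread over ten micrometres or more. So even a cell with no gradient could earn a handsome score.

The remedy is to choose a reference that has the same rim. Find the front and rear from edge motion. At each end, draw a matched region reaching ten micrometres inward from the outline. Now subtract the rear mean from the front mean. The rims roughly cancel, and the long decline behind the front supplies the difference. Weakly polarized cells should score near zero.

I say roughly because a thin lamellipodium can mix both membranes farther in. Plot the inward profiles too, and check that the rear flattens within a few micrometres.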